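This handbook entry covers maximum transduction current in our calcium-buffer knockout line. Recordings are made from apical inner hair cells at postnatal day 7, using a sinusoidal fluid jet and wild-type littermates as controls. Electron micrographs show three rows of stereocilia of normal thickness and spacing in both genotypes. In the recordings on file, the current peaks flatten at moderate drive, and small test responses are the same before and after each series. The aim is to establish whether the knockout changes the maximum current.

1. Raise the sinusoid gradually until the current stops growing and its peaks flatten, and take that plateau as the maximum. This reading becomes unreliable when bundles have extra, thickened or crowded rows, which can move poorly and split before all their channels are recruited. Such bundles call for an excitatory step between two safe bursts and a comparison of the responses. This line has normal bundles that saturate without harm, so the sinusoid is sufficient.

2. Use the same stimulus arrangement for every cell. Five cycles at 50 Hz is a reasonable starting point. Align the jet with the bundle's excitatory axis and keep its tip size and distance consistent, because these affect the force delivered.

3. Match the holding potential, solutions and cochlear position between genotypes. Each can change the current independently of the knockout.

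4. Record several sweeps at the lowest saturating drive, a few seconds apart, while watching the bundle. Repeats show whether the response is stable. Driving harder adds no information and can injure even a normal bundle.

5. Measure the mean peak-to-peak current across the saturated cycles. One half-cycle opens the channels and the other closes them, so the difference gives the transduction current without the steady leak.

6. Repeat a small stimulus from the start of the series. A matching response indicates that transduction survived the recording. Discard sweeps taken after any row separation or lasting loss of current, since they would pull the estimate down.

7. Mark any cell lost before reaching its plateau as giving a lower bound. Its largest response has not been shown to be its maximum.

8. Compare the saturated currents between genotypes, reporting the numbers of both cells and animals. Account for cells that came from the same mouse, because they are not independent observations.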